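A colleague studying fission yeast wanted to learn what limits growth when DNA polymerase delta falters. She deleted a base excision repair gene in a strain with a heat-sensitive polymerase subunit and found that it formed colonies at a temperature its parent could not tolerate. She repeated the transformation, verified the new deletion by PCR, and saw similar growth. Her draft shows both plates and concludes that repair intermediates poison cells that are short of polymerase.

**Review.** The draft assumes that these cells are still short of polymerase, and that needs measuring first. Grow the wild type, the parent and both plated transformants at permissive temperature. Warm them until the parent loses the subunit, then immunoblot for it with a loading control.

If the transformants retain more than the parent, that alone could explain their colonies. The draft should then describe rescue associated with restored polymerase and drop the claim about intermediates.

Repeating the transformation does not settle this. A faulty polymerase can generate mutations, and poor growth favors any that bring the protein back. Both transformants faced that selection, and they also share a parent.

A stronger band would not prove a suppressor, since the deletion might itself affect abundance. She should backcross, add back the repair gene and sequence the polymerase allele. Her interpretation becomes reasonable if the subunit stays scarce, another deletion specific to the pathway also rescues, and rescue segregates with her deletion and disappears on complementation.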